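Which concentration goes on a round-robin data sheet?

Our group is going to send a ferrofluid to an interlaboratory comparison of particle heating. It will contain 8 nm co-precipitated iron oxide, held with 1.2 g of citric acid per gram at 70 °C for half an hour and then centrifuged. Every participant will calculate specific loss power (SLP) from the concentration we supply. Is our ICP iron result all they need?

Most people would just enter the ICP value. With your preparation, though, often about half that iron is not in magnetic particles, and every participant would understate their SLP by the same factor.

Supply the magnetic oxide concentration too. Measure a known volume from the shipping batch, frozen at 250 K, in fields reaching 5.5 T. Correct for water's diamagnetism and project the linear high-field data back to zero field to find m₀. Then c = m₀/(σ × aliquot volume), taking 50 A·m²/kg for the core magnetization σ. Compare 0.7c, the magnetic iron, with ICP. A deficit that survives the lowest plausible σ shows that the denominator matters.

Is this sure to give the right answer? You can rely on the intercept to leave out paramagnetic iron. The absolute SLP is only as good as σ, since it scales directly with that working value. Print c, σ and total iron on the sheet, and ask everyone to calculate power/(c × heated volume).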